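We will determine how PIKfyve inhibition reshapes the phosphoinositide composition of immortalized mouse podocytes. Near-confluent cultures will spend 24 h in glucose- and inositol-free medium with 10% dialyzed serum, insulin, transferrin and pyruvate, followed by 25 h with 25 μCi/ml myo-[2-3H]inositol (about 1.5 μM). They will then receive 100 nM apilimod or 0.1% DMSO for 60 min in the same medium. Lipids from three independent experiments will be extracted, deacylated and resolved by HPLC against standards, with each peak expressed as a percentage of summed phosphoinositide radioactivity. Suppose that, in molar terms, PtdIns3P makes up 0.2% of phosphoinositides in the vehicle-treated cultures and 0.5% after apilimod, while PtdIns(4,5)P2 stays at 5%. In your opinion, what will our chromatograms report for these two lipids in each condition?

The straightforward reading is that radioactivity follows molar abundance, since every phosphoinositide carries one inositol. That could fail if 25 hours left the pools unevenly labelled, exaggerating those that incorporate tracer fastest. However, both lipids derive from phosphatidylinositol and exchange with it through phosphorylation and dephosphorylation within minutes. Even if phosphatidylinositol has not fully equilibrated with the medium, its products will share nearly the same specific activity, which cancels when peaks are expressed as percentages. PtdIns3P accumulating during apilimod treatment comes from that same labelled precursor. The straightforward reading therefore holds: PtdIns3P should report about 0.2% with vehicle and 0.5% with apilimod, a 2.5-fold rise, and PtdIns(4,5)P2 about 5% in both.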